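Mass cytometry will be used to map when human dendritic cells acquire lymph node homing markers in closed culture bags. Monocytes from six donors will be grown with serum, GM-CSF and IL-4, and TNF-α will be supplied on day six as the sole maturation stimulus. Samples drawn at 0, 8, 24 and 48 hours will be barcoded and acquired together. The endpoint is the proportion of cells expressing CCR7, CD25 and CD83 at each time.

Time zero will follow thorough removal of IL-4. Injecting TNF-α into the original bag would be simpler, but IL-4 restrains CCR7 within eight hours and favors CD83-positive cells lacking CCR7 and CD25. Clustering could then present a product of the medium as a normal stage of maturation. Draining and refilling may also fall short, because a residue of 1 ng/mL is inhibitory over 48 hours.

Each bag's entire contents will therefore be pelleted and washed three times with excess cytokine-free RPMI. Cells will enter a new bag containing RPMI, 10% serum and just two cytokines, 20 ng/mL TNF-α and 1000 U/mL GM-CSF. They should retain viability and identity for the two days required.

We will gate live single cells, check CD1a and DC-SIGN, and divide triple-positive events by all live dendritic cells at each time. Since evidence for withdrawal is sparse and donors respond differently, a companion bag from each donor will have IL-4 restored at 25 ng/mL. Paired differences will show how much it matters in this system.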